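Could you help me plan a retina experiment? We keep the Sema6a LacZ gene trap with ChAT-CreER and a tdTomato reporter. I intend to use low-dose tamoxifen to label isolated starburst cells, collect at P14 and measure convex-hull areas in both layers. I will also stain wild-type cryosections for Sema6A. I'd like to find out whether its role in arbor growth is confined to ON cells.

Ordinarily you would take a strong ON defect as proof that the allele works, then read normal OFF arbors as independence. That reasoning fails with this line. OFF cells look fine in the trap but reach little more than half their normal area when Sema6a is deleted. Most likely the insertion leaves some function behind.

Put your effort into a germline deletion. Mate a floxed male with a Sox2-Cre female, backcross five generations to C57BL/6, and intercross. Check homozygotes for protein loss by western blot, using a validated antibody and wild-type tissue as the positive control. Breed out Sox2-Cre before introducing your reporter, then follow your P14 protocol.

Your sections could reinforce the mistake, since OFF cells make Sema6A that staining can miss. Collect stacks reaching the dendritic pole of each soma, and follow up negatives at several ages with a tagged allele or single-cell RNA sequencing.

Include trap animals with matching background, age and labeling if you hope to keep using them, but answer the OFF-cell question with the deletion.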